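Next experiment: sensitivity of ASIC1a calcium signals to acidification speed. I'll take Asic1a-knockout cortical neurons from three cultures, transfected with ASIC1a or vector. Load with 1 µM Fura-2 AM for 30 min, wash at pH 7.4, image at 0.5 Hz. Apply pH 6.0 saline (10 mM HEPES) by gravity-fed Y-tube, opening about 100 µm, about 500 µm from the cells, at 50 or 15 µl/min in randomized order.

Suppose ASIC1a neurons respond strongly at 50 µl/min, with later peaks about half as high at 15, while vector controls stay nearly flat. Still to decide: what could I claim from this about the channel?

I first want to know whether the slow stream delivers the same acid. HEPES, with a pKa near 7.5, barely buffers at pH 6.0, while the bath buffers well. If the bath also contains 10 mM HEPES, mixing in a fifth of it would give roughly pH 6.6, enough to halve ASIC1a activation. But would that much reach the cells? Even 15 µl/min leaves a 100 µm opening at about 30 mm/s and supplies several microlitres within tens of seconds. Buffer diffuses only tens of micrometres in a second, so the core of a properly aimed stream should remain nearly undiluted at 500 µm. I would expect slower displacement of the fluid around the cells, with much the same final pH, except at the stream's edges.

Next I consider what else the stimulus and dye do. Faster flow adds shear, and intracellular acidification can alter Fura-2's calcium affinity. The nearly flat vector controls argue against either producing the signal. Fura-2 also buffers calcium, but loading is modest and identical at both speeds, so it is unlikely to create a twofold difference.

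Finally, I ask what the calcium represents. ASIC1a carries mostly sodium, and much of the signal can come from voltage-gated calcium channels opened by depolarization. That amplification is nonlinear, and a frame every two seconds cannot resolve gating, so half the calcium peak need not mean half the current.

I would claim that ASIC1a-dependent calcium responses are sensitive to how quickly acid is applied, with slower application giving later peaks about half as high. The likeliest explanation is that channels desensitize during gradual acidification, so fewer are open together. Imaging an extracellular pH indicator at the cells would confirm the shared endpoint and put numbers on the speeds. Claims about gating rates or calcium flux through the pore itself would need current recordings.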